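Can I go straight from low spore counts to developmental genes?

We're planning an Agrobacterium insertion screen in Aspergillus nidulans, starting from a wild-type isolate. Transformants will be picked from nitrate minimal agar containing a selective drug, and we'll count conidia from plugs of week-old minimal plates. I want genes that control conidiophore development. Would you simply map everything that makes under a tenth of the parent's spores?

A colony recovered on minimal medium after Agrobacterium co-cultivation is not necessarily able to grow on that medium by itself. This is known in Fusarium oxysporum and isn't established for your species, but it is worth checking, because a poorly nourished colony could pass your cutoff without any specific fault in development.

Even rare poor growers can matter. Multiply their frequency in the collection by their chance of scoring as a hit, then divide by the overall hit rate: f × p / h is their share of your hits. If they score more readily than other strains, your screen concentrates them.

I would take each hit and the parent through single-spore purification, make sure they are free of bacteria, and grow them on rich medium. Harvest extra plates for the sparse sporulators. Wash the conidia, bring them to 10^7/ml, and put 2 μl spots far apart on rich agar and your minimal agar, with no drug or supplements. This is the key comparison.

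Also spot plates made with 1.5% agar, 50 mM KNO3, 0.17% Yeast Nitrogen Base (no amino acids or ammonium sulfate) and one carbon source at 1%. Use sucrose, glycerol, ethanol, malic acid and citric acid, adjusting the acids to pH 6.0. Compare diameter and mycelial density with the parent after 7 days at 25°C.

Where only rich agar supports normal growth, begin by trying amino acid, vitamin and nucleobase pools, then their individual components, and swapping nitrate for ammonium. Ask whether sporulation comes back with growth. Don't assign a biosynthetic gene from that plate pattern, which peroxisome defects can also produce. Where only some carbon sources fail, suspect their utilization. Where everything is slow, count spores per unit of biomass.

Map the strains with normal vegetative growth and few spores, then complement or independently delete each gene.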